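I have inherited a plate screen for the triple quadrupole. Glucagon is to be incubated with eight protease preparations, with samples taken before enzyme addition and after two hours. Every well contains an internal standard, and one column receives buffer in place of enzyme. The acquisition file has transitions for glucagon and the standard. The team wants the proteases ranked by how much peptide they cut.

What would make those transitions lose signal? Cutting would, but so would oxygen adding to glucagon's methionine, since the heavier precursor misses the isolation window. That can hide nearly half of a peptide in two hours without breaking its backbone.

Could the buffer column cover it? I can't assume so. Oxidation may vary among enzyme preparations, which would scramble my ranking. Evidence on that is limited, so I'll measure it well by well.

First I need full scans of starting and final samples for each enzyme. For every oxidized full-length form, I'll add transitions with the precursor raised by 15.999n/z, for n oxygens and charge z. Product ions shift only if they retain the modified residue. The retention windows must also catch the sulfoxide, which usually elutes earlier.

My value per sample will be (unmodified area + oxidized areas)/standard area, and final over initial gives the uncut fraction. Transitions can respond unequally, so I'll check deliberately oxidized glucagon and divide each area by its relative response before adding. I'll rank losses only where digestion products support them.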